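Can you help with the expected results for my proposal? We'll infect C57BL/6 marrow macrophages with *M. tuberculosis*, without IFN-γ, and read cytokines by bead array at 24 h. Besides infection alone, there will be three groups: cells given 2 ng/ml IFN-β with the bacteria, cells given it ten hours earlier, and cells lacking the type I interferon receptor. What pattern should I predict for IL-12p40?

It's tempting to rank those groups from least signal to most, but they also differ in when the signal comes and where it comes from. Cells respond according to their recent history, so longer exposure needn't give more of the same effect, nor removal its opposite.

A simple ranking would put p40 lowest after pretreatment and highest in the knockout. Both predictions would point the wrong way, and you might mistake valid results for a failed experiment. Early interferon probably primes the cells, although that mechanism is unproven and the reversal rests on little replication.

Write three separate predictions, each against infection alone. With simultaneous IFN-β, p40 should drop by roughly two thirds, with less TNF-α and more IL-10. With the ten-hour lead, p40 should rise, and TNF-α less so, even though IL-10 is again elevated. Without the receptor, expect less p40, TNF-α and IL-10, but more IL-1β, a pattern that can't be deduced from adding cytokine. Put all four on your array, and claim a reversal only if the simultaneous group is suppressed in the same run.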